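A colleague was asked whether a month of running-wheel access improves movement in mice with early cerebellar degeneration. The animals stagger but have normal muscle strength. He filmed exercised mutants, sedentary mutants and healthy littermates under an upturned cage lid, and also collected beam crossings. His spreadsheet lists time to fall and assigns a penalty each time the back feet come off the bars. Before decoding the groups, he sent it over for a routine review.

The penalty column needs to go, because it could make a benefit of exercise look like harm. Healthy mice clamber around and sometimes swing from their front feet. Ataxic mice that retain their strength tend to hold on with their back feet and pause. A recovering mouse might therefore collect more penalties.

Ask someone unaware of the groups to rescore the films. Hindlimb releases with the forepaws still gripping get their own column, with more provisionally meaning better. Clear missed grasps and grip losses that cause a fall go elsewhere. Also count and time motionless spells, with more meaning worse. Start with a minimum of about one second, fixed on coded pilot footage, since a three-second rule could miss many. Divide by hanging time if it varies. Keep latency, but remember that impaired mice can also reach the cutoff.

This reading has a narrow evidence base and is unproven as a measure of recovery. Run Spearman correlations against beam missteps separately in each group. If frequent releasers stumble more or drop early, their releases may be failures after all.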